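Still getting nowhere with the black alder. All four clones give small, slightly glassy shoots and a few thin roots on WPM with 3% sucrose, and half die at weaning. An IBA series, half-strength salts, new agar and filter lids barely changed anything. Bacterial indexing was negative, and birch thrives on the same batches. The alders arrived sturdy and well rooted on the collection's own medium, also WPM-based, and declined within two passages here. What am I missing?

My best bet is the sugar. "WPM-based" may only describe the salts and vitamins, and alders, including black alder, often do better on glucose than on sucrose. Four clones declining within two passages suggests a recipe difference, and your trials have all left the sugar unchanged. Thriving birch only shows that the batches are sound.

Ask the collection for its full recipe and transfer schedule, and check these points in order.

- For sugar, compare your 3% sucrose with 2% sucrose and with 2% and 3% glucose, changing nothing else. Add filter-sterilised glucose after autoclaving if you can.
- Excess cytokinin also gives small, glassy shoots that root badly. Try 0.1 to 0.2 mg/L BA if you use more, and omit it for one passage before rooting.
- Long passages may contribute, so try transfers every three weeks if shoots start well and then deteriorate.

Use your least glassy tips from two clones, with five vessels per treatment, and include the collection's medium if they will send some. Run two passages before scoring height, glassiness and rooting, keeping each sugar through the rooting stage. Weaning should improve with shoot quality.

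If even their medium fails, request fresh cultures, since glassiness can persist, and compare your temperature and lighting with theirs.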